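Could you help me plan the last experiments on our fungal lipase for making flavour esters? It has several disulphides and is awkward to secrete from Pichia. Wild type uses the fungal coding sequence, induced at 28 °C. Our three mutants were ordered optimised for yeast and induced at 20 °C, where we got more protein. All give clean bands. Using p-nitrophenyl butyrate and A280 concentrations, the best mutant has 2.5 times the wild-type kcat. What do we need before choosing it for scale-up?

You first need wild type and mutants made from the same gene background at the same temperature. With a difficult folder, those two factors can change apparent kcat severalfold without any amino acid change. A clean band can contain impaired lipase, all of which absorbs at 280 nm. Even adding an active-site affinity step would not guarantee equal quality.

1. Rebuild the set. Introduce each mutation into the fungal sequence and leave every other codon alone.
2. Induce wild type at both 20 and 28 °C, purify it, and adopt whichever gives more activity per milligram. The better-yielding culture may give the worse enzyme.
3. Produce all four lipases at that temperature, with one strain, induction schedule and purification protocol. Give weak secretors extra volume.
4. Prepare each from several separate cultures. The gain has to stand out from the variation between them, which curve-fitting errors do not measure.
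5. If a suitable phosphonate titrant reacts fully with your lipase, count its active sites. Divide Vmax by that concentration to get kcat, and report active sites divided by total enzyme as well.
6. Inspect the curves within the substrate's solubility range. If they turn downward, fit v = Vmax/(1 + Km/[S] + [S]/Ki). Favour kcat/Km when Km lies near Ki or your top concentration, since the separate constants are then poorly determined.
7. Make wild type and the winner side by side at the other temperature, and see whether their ratio holds.

For now, describe the 2.5-fold gain as apparent and inseparable from the changes in gene and induction. This precaution rests on limited evidence from one bacterially expressed protease, so I cannot predict its size in yeast or offer a correction. Step 2 will show whether temperature matters for your lipase. If it proves to fold well and titrates as fully active, there is less to worry about.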